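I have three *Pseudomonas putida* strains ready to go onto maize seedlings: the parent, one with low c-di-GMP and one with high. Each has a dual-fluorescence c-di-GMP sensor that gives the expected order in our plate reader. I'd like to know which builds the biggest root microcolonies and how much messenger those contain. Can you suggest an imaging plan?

Measure microcolonies on separate seedlings, using versions marked only with constitutive GFP and matching dose and timing. Even a sensor that works in plates can disrupt aggregation on a host in the strain inducing it most, invalidating both size and signal.

Compare area, number and compactness between versions, high strain first. Calculate the background-subtracted responsive/constitutive ratio only for strains that match their GFP counterparts, and report the others as not reliably measurable on roots. Evidence for this effect is thin, so let that comparison decide whether your sensor is affected.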